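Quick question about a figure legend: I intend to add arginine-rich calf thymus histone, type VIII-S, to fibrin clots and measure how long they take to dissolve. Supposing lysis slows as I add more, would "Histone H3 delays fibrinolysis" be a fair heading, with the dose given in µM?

That legend would inflate the H3 dose and credit a protein you haven't tested alone. Tryptic LC-MS/MS finds mostly H4 and H2 variants in VIII-S, with only minor H3. Would those others contribute to a delay? My guess is that they would.

Check your lot against purified core histones on a 15% SDS gel, blotting quantitatively for H3 if bands overlap and confirming by LC-MS/MS. If it is mixed, begin with mg/L doses labeled "mixed core histones". Keep H3 out of the heading until pure H3, run alongside, delays lysis too.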